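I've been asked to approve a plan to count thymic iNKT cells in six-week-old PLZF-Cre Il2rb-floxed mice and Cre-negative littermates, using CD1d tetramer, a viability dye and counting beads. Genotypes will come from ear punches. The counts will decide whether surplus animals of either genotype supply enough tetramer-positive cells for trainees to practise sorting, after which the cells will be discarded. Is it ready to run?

I notice that we're calling animals knockouts without looking at what individual cells have lost. When removal is patchy or slow, what remains can keep things running and hide a requirement. That applies to this cross: PLZF-Cre deletes late and incompletely, and some CD122 persists, which is probably why iNKT numbers look normal although germline knockouts are badly depleted.

To mislead us, though, it needs someone to reason from the count to the receptor's function. We're only asking how many cells a thymus provides. An escaper is as useful for sorting practice as a deleted cell, and the count is true either way.

A claim about CD122 would need protein measurements at each stage, but this job doesn't. I'll approve it as written: count live tetramer-positive cells, convert to cells per thymus with the beads, and allocate animals accordingly.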